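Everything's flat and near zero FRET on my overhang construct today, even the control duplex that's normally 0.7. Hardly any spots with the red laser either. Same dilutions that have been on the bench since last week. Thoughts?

Your week-old dilutions are the likely culprit. Few spots under direct red excitation means the acceptor is missing or dark, and dilute DNA on the bench can bleach, oxidize or lose its partner strand.

Make a fresh dilution of the control from frozen stock, with fresh imaging buffer and oxygen scavenger. If 0.7 returns, remake the overhang dilution too.

If it doesn't, image beads that emit in the red channel. Dim beads point to the optics, especially the emission path, since FRET vanished as well. With normal beads, check the stock's acceptor absorbance and reanneal, and make sure there's no TCEP in the buffer if you use Cy5.

Keep stocks at micromolar concentration, dark and frozen, and make picomolar dilutions daily in low-binding tubes.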